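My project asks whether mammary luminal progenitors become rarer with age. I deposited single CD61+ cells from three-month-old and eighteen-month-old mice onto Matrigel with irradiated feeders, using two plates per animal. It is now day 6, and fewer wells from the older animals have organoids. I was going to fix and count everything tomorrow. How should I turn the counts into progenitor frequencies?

Whether a clone can be seen depends on how big it grows. If age merely shrinks clones, your counts will fall even with no loss of progenitors. Around half of productive luminal wells can escape notice, and you will need to measure that share at each age.

Please leave out the fixative tomorrow.

1. Map the visible organoids, then collect all wells one by one, especially remembering those where you see nothing.
2. Digest with 5 mg/ml dispase for 60–90 minutes at 37°C, follow with 0.25% trypsin/EDTA for 3–4 minutes, and pipette apart.
3. Seed adherent cultures with irradiated fibroblasts in mammary colony medium containing serum, EGF and 10 µM Y-27632, under 5% oxygen. Use the entire harvest unless the clone is large.
4. Count epithelial colonies 6–7 days later.

For each mouse, frequency is the proportion of assayed wells that gave any colony. Separately, divide each positive well's count by the fraction seeded and plot those outputs with their median. You can then tell whether older glands have fewer progenitors, less productive ones, or both.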